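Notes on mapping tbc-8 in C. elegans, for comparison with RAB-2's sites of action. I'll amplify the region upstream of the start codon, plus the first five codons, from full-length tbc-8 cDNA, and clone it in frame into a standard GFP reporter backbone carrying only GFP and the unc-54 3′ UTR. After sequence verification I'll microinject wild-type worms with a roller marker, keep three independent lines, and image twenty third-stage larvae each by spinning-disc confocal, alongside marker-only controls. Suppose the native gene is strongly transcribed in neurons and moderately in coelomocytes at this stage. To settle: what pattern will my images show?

I start by asking why an upstream fragment fused to GFP normally reports expression. The method was built on genomic DNA, where the sequence before the start codon contains the promoter and often the tissue-specific enhancers. The backbone relies on the insert for all of that, since GFP and the unc-54 3′ UTR provide no promoter.

My template, however, is cDNA, a copy of the mature message. Even when full length, it has only the 5′ UTR ahead of the start codon, perhaps with a spliced leader. In C. elegans that is usually a short stretch, and the untranscribed promoter and any intronic enhancers are absent. Primers against the genomic flank would give no proper product, while primers against the cDNA end would give an essentially promoterless reporter. Sequencing would confirm the junction and frame, and the worms would roll, so the experiment could look healthy until imaging.

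Could something drive GFP anyway? Injected DNA forms multicopy arrays, where cryptic vector promoters or neighbouring marker sequences can produce stray expression, often in the posterior gut or a few other cells. That could give faint or line-dependent signal, but it is very unlikely to recreate a neuronal and coelomocyte pattern. Strong transcription of the native gene does not help, because that depends on regulatory DNA I have not cloned.

I therefore expect no specific GFP pattern in any of the three lines. The larvae should look like the marker-only controls, with gut granule autofluorescence and perhaps some sporadic ectopic signal, and this would say nothing about overlap with RAB-2. I should instead amplify roughly 2–3 kb upstream plus the first five codons from genomic DNA, after checking the neighbouring genes and whether tbc-8 lies in an operon. Alternatively, I could tag the endogenous locus to retain all its regulatory elements.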